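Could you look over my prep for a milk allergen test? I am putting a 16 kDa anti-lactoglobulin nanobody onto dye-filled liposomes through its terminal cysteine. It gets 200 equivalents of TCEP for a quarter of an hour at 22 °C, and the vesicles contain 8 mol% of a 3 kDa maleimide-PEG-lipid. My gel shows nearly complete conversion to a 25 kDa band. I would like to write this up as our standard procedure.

Revise it first, because that 9 kDa gain suggests three lipids per protein. Your reduction probably also broke the internal disulfide, which burial does not reliably protect. Cut the TCEP exposure to 5 minutes, or keep 15 minutes but work on ice, then desalt promptly. Replace half the maleimide-lipid with methoxy-PEG-lipid, leaving 4 mol% to limit extra capture. With your current prep in the next lane, look for a dominant 19 kDa product and little uncoupled protein. Nanobodies differ and gel counts are approximate, so let that comparison guide your procedure.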